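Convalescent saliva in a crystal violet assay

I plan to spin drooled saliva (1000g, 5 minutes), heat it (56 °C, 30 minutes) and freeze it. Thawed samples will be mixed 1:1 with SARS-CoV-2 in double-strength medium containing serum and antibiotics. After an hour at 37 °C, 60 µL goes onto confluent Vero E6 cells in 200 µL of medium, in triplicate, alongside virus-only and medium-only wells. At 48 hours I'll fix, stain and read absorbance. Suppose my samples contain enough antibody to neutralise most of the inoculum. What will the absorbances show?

Crystal violet reports the material still attached after washing, which here is mainly Vero cells. Infection lowers the signal by destroying the monolayer, and protection preserves it. Without any neutralising activity, your saliva wells should resemble the virus-only wells.

Saliva could hide protection if it killed or detached cells itself, through low tonicity, enzymes or microbes. However, each well receives only 30 µL of saliva in 260 µL, or about 12%, and the double-strength medium offsets its low salt content. Spinning removes cells and debris, heating reduces microbial and some enzyme activity, and the medium supplies antibiotics and serum protease inhibitors. To erase the difference, saliva would have to strip a confluent monolayer about as thoroughly as the virus does, which is unlikely after this treatment. An occasional contaminated sample is more plausible, and you can check for that microscopically before fixing.

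Something other than antibody could also preserve the signal, since mucins and other salivary proteins can inhibit viruses. That matters when attributing protection in an unknown sample, but here it would only add to the antibody effect you have stipulated. Most antibody activity should survive the heating and a single thaw, and the antibody stays in the well, where it can also slow spread from the unneutralised fraction.

You should see higher absorbance in the saliva wells than in the virus-only wells, approaching the medium-only value but possibly falling short because some virus escapes. The size of the gap depends on how much cell loss the virus-only wells show by 48 hours, and the percentage of stain preserved will not equal the percentage of virus neutralised. Saliva-only wells would confirm that the cells tolerate each sample, and antibody-negative saliva would help attribute the protection, but the expected reading stands.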